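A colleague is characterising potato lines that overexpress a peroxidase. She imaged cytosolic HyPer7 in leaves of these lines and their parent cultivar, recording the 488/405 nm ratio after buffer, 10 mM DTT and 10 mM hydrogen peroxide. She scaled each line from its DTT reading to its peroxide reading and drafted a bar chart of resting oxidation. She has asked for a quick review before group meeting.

The chart should wait until she has plotted DTT beside buffer for every line. Her scaling assumes that the reductant always lowers the ratio, yet in peroxidase-overexpressing leaves it can raise it. An inflated zero makes a line look more reduced, which is just what she expects from extra peroxidase, so the error would be easy to believe. The evidence comes from transient expression in Nicotiana benthamiana, and this plot will show whether potato does the same.

Wherever DTT fails to fall below buffer at a fixed delay, such as three minutes, she should reject it, however steady it is. She can instead try cytosolic ascorbate peroxidase with no DTT, accepting it only if it reproducibly lowers the ratio against matched tissue lacking that construct. The maximum needs saturating peroxide in tissue without the construct.

If a line still lacks a floor, she should calculate 100 × (R − Rmin)/(Rmax − Rmin) with the parent's validated endpoints for all lines, and call the scale wild-type-referenced. That requires similar maxima and matched imaging. If maxima differ, she should divide each ratio by the parent's buffer value.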